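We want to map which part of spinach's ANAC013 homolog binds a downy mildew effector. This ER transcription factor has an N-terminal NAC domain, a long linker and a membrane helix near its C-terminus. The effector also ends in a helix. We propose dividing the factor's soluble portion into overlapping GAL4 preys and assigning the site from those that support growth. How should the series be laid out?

Tiling only the soluble portion is customary, but removes the same region from every prey. If binding requires that region, every tile is negative and nothing gets mapped. Lettuce LsNAC069 binds effectors without its NAC domain, yet loses them when its anchor region goes too, and spinach could follow suit. Whether the anchor makes contact or merely positions the protein, the comparison must therefore start with it present. Using N-terminal GAL4 fusions and an anchored effector, test full-length prey, then successive N-terminal truncations retaining the tail. Pair each with a helix deletion, check expression, and map only binding that the full-length protein also shows.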